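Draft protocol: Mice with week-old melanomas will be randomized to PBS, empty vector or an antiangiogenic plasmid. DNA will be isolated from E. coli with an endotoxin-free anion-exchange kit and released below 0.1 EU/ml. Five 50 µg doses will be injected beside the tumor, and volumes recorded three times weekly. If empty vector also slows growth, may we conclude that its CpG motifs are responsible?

Comments: That inference excludes one impurity and then treats the material as pure. Properties that nobody measures remain free to affect a sensitive system. One lot of the inhibitor antimycin A, for unknown reasons, can arrest cells that tolerate other lots, although all look alike on an oxidative stress check.

Your endotoxin test is similarly narrow, and could leave you assigning to sequence an effect of the preparation. Empty vector that passes it can slow melanoma, yet lose most of its activity on Triton X-114 extraction, which leaves every CpG in place. A co-purified immunostimulant is probably responsible. Since the evidence is limited, measure the effect in your own material before concluding anything.

1. Reserve some kit-only vector. Adjust the rest, and the therapeutic plasmid, to 0.8 mg/ml in TE with 0.3 M sodium acetate, pH 5.2.
2. Mix with 0.03 volumes of equilibrated Triton X-114. Ice for 15 minutes, hold at 37°C for ten, and spin at room temperature.
3. Collect the upper phase, extract twice more, and precipitate with isopropanol.
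4. Compare growth curves for PBS, kit-only vector and extracted vector. A lost delay implicates contamination, while a persisting one justifies testing CpG.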